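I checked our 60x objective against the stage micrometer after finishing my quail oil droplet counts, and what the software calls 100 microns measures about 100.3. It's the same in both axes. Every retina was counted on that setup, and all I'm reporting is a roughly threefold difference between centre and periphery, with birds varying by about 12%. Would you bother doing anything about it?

No, I'd leave the counts as they are. A 0.3% length error becomes about 0.6% in area, so your absolute densities are about 0.6% too high. That is negligible beside 12% variation among birds, and probably close to the precision with which you can read the micrometer. Because the same factor applies everywhere, it cancels exactly in the centre to periphery ratio.

Record the check in your notebook, say in the methods that the scale was verified against a stage micrometer, and carry on writing up.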